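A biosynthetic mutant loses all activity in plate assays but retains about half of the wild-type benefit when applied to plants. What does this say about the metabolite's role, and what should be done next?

The metabolite probably accounts for the plate activity but only part of the benefit on plants, with other mechanisms supplying the rest. That is common, since a plate mostly reports diffusible compounds made on one medium, whereas plants can also benefit from competition, induced resistance, hormones or improved nutrition. I wouldn't yet say it contributes exactly half, because mechanisms can overlap and the mutation may have other effects.

The main alternative is that the mutant simply colonizes less well. A polar effect or secondary mutation could also explain the loss. Less likely, the mutant still makes something active on plants. A late block can leave an active intermediate, while an early block leaves downstream enzymes that may finish the product from an intermediate supplied by the plant, soil or other microbes.

I'd next compare wild type, mutant, complemented mutant and a mock treatment in one plant experiment. Match the inocula, start with about ten independent pots per treatment, randomize them and repeat on three occasions. Measure the benefit and count viable cells on the relevant tissue, both early and at harvest. Test the mutant directly against the mock to confirm that the remaining benefit is real.

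If complementation restores full benefit and populations are similar, you have good evidence for a direct contribution. If mutant populations are lower, the metabolite may aid establishment, so use a range of inoculum doses to compare strains at similar densities. If complementation fails, check that it restored production, then sequence the mutant or make an independent in-frame deletion.

Use LC-MS on inoculated tissue to confirm that the compound is present with wild type and absent with the mutant. Residual product calls for deleting a core biosynthetic gene downstream of any intermediate the cell could take up. Rescue with purified compound at a realistic concentration would strengthen the case, and is a useful fallback if complementation is impractical.

If your block is early, check whether a noninhibitory dose of the missing intermediate restores production in culture. That only shows bypass is possible, so if it does, add the downstream deletion to your mutant and retest on plants. A further loss of benefit suggests the metabolite was still contributing.

To explain the remaining benefit, knock out the best candidate pathways in both the wild-type and mutant backgrounds. Include heat-killed cells too, as a cheap test of whether that part needs living microbes at all.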